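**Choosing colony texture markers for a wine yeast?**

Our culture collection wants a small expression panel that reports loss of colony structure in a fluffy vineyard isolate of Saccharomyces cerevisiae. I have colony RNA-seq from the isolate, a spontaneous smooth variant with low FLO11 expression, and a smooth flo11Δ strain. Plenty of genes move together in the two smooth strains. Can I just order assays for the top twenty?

**Best answer:** Wait, because those genes may be reporting Flo11 loss. Deleting FLO11 shifts many transcripts, even its own regulators, while smoothness itself can shift very few. Make two independent cis3Δ isolates, confirm that they are smooth and largely retain FLO11 expression, and sequence them beside your strains. These checks matter because cis3Δ is supported in only one background. Calculate fold changes against the fluffy parent, and let the smooth mutant with the smallest response estimate the texture effect. Shortlist only genes that move by similar amounts in every smooth strain.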